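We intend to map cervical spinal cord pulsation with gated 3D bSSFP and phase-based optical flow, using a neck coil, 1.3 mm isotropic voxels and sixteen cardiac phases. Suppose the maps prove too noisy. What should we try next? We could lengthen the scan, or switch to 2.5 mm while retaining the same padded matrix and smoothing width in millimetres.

Best answer: Your second option buys signal by merging unlike materials, in images whose brightness is the only evidence of motion. Merging needn't dilute the estimate, since flicker within a mixed voxel may register as a shift. The cord is narrow and surrounded by bright, pulsing fluid, so you might get stronger-looking motion and mistake it for better sensitivity.

In the brain, voxels beyond roughly 1.8 mm can exaggerate displacement even with matrix and smoothing unchanged, probably through partial volume. I suspect the same in the cord, but its limit needs checking.

Try more averaging at 1.3 mm first. Then widen the analysis window until the field stabilises, and fix it for all scans. Before adopting larger voxels, scan one volunteer twice at each size. If the coarse estimates exceed the fine ones by more than scan-rescan variability, suspect bias and stay fine.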